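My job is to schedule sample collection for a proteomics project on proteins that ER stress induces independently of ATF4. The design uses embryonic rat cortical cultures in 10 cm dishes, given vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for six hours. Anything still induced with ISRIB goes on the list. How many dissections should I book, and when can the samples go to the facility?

Before counting animals, I notice that the list is defined by whatever survives an inhibitor. That works only if the inhibitor shuts the branch I care about in these particular cells. Where it reverses one output and leaves another running, the products of the second look independent, and replication only makes the mistake more convincing. If ATF4 stays up here, its own targets, such as heme oxygenase 1, could land on my ATF4-independent list.

And it can stay up. In cortical neurons under this treatment, ISRIB can restore some translation with hardly any loss of ATF4, unlike in HEK293 cells. The cause is unknown and the literature is mixed, so I need to see it or rule it out in our cultures.

I will book three small pilot dissections and hold off on the facility. Each gets a fourth arm, thapsigargin plus 2 µM GSK2606414, because PERK inhibition should suppress ATF4. I will blot for ATF4, CHOP and heme oxygenase 1, verify our ISRIB on HEK293 cells, and measure neuronal translation by homopropargylglycine labelling.

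If ISRIB removes ATF4, collection can proceed, with replicate numbers guided by the pilot's variability. If it moves only translation, I will ask to replace that arm with an ATF4 knockdown before booking the main dissections.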